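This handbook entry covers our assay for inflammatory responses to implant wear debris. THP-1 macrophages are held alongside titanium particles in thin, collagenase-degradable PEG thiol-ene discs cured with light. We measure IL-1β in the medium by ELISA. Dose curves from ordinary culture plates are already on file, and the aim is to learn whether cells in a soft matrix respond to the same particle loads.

1. Embed the cells while they are still untreated monocytes, at 5 million/mL. Lifting ready-made macrophages from plates seems convenient, but they can die after a cure that monocytes withstand. Radical sensitivity is the suspected reason.
2. Cure 20–40 µL discs containing 2 mM LAP for two minutes at 365 nm and 10 mW/cm². Confirm that they set, since particles block some light.
3. Give each disc 500 µL of RPMI with 10% serum and 200 nM PMA for 72 hours. The macrophages then develop after polymerization is over.
4. Wash at least twice and collect secretions in PMA-free medium, because PMA itself stimulates cells.
5. Count live and dead cells by confocal microscopy on days 1, 3, and 7, with and without titanium. Laboratories report mixed outcomes with this order, so it needs local verification.
6. Release cells with collagenase and measure CD11b and CD68 by flow cytometry. Include PMA-free discs and plate-grown macrophages to show what failed and successful differentiation look like.
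7. Express IL-1β per viable cell so that cell loss is not mistaken for a weaker response.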